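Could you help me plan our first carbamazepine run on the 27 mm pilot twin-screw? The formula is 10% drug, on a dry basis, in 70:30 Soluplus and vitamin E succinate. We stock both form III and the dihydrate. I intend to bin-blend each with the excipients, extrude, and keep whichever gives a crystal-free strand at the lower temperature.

Add a run in which the dihydrate meets polymer that is already molten. Operators find that its advantage vanishes in a preblend, so your two blends could eliminate the better material.

On an 18 mm machine, slurry-made dihydrate kneaded into your matrix turns amorphous in about a minute at 60 °C, whereas form III added the same way leaves traces even at 140 °C. Your larger machine needs its own comparison.

Melt the excipients at 140 °C through two kneading elements. Cool the drug port, remaining barrel and die toward 60 °C as torque permits, allowing for about a sevenfold rise. Meter in the dihydrate from a second feeder, immediately ahead of a 90° kneading element.

At identical settings and dry loading, also run form III through that port and preblended dihydrate through the main hopper. Check all three for crystals by polarized light and for degradation by HPLC. If either control passes both checks, take that simpler route. If all contain crystals, reduce the loading or knead harder and repeat. If only the separately fed dihydrate passes, make it your pilot process.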